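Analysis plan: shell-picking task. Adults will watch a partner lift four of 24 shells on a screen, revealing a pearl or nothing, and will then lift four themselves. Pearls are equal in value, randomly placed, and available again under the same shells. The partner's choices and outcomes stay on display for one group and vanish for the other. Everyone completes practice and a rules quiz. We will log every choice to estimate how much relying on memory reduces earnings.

We will classify individuals before interpreting earnings. Removing a demonstration can lead a minority to reproduce it, failures included, even after passing the quiz. They remember every location, yet group means make them look forgetful.

Excluding rounds where the partner found four pearls, anyone matching all four shells on at least half their rounds will count as a habitual copier. We will check other cutoffs, compare prevalence between groups, and report the earnings gap with and without copiers. A gap that largely disappears points to them, although this comparison is descriptive because condition affects who copies.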